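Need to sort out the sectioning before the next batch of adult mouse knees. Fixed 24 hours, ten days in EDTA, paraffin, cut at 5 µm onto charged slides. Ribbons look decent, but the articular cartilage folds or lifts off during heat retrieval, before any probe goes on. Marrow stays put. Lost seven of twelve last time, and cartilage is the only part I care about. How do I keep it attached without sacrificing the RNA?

I'd replace the heat retrieval with protease digestion. Hot buffer makes cartilage swell and pull away from the glass, and after only 24 hours of fixation you can often do without it.

- Start with proteinase K at 10 µg/mL for 10 minutes at 37 °C, and compare 5 and 20 µg/mL. Ragged nuclei mean you've gone too far.
- Get the cartilage completely flat, since small wrinkles become folds. Float sections on clean, RNase-free water at 40 to 42 °C for a minute or two, and collect on high-adhesion slides such as Superfrost Plus Gold.
- Remove trapped water by draining upright and drying flat overnight at 37 °C, then bake for one to two hours at 60 °C.
- After dewaxing and rehydration, post-fix in 4% PFA for 15 minutes before digesting. Wash without agitation and keep the pipette stream off the joint.

Try this on spare sections first, checking attachment after each step. Use a moderately expressed control such as Ppib, because Col2a1 can look fine despite considerable RNA loss.

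If the signal is weak, add gentle retrieval at 65 to 70 °C for 30 to 60 minutes before the protease, letting the slides cool in the buffer. If cartilage still lifts, tape-supported cryosections using Kawamoto film are the best fallback for knees you haven't yet embedded.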